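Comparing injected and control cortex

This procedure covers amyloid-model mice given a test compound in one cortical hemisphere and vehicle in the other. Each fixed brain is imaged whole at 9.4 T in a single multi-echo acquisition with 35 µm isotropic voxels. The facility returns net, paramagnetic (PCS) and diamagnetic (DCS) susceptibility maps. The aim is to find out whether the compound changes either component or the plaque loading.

When scans differ in voxel size, DECOMPOSE-QSM can give the coarser one higher PCS and lower |DCS|, imitating iron gain. Here both hemispheres share one acquisition and one resolution, so use the ordinary paired analysis on the supplied maps.

1. Outline mirror-image cortical regions while blind to treatment side, because susceptibility and plaque burden vary with anatomy.
2. Exclude needle tracks, vessels and bubbles, because their strong fields distort regional means.
3. Confirm that PCS plus signed DCS is close to the echo-averaged map. This catches gross processing errors, although it does not prove the separation correct.
4. Record mean net susceptibility, PCS and |DCS| on each side, since the net value alone can hide changes in its components.
5. Segment plaques on DCS, which generally identifies them better than the net map. Express loading as plaque volume over region volume to allow for unequal regions.
6. Subtract the vehicle value from the treated value and test these differences across mice, because each animal is its own control.
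7. Interpret changes alongside amyloid and ferritin staining, because neither component identifies a substance.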